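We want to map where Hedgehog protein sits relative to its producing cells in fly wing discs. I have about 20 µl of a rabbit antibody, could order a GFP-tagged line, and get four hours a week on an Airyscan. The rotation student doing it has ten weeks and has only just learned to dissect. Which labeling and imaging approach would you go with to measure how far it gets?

I'd order the GFP line, provided it expresses functional Hh-GFP at endogenous levels, and image native fluorescence in fixed discs. That's manageable for a beginner and saves your antibody for validation.

1. In weeks 1 to 3, practice dissections while the flies arrive and expand. Fix inverted third instar carcasses in 4% formaldehyde for 20 minutes, removing discs only at mounting.
2. In weeks 4 and 5, stain for Ci to mark the anterior compartment boundary and Patched to show the response. Add anti-GFP if the signal is weak, and check a few discs with your rabbit antibody.
3. In weeks 6 to 8, image 10 to 15 discs, mounted with spacers, at 40x or 63x. Take full-depth stacks with identical settings, including GFP-negative controls.
4. Use the remaining weeks to plot background-subtracted intensity against distance from the boundary in Fiji, separating apical and basolateral planes. Report a decay length per disc, expecting most signal within a few tens of microns.

If the line is delayed, your antibody covers about 80 stains at 1:200 in 50 µl, assuming that dilution works. For extracellular Hh specifically, incubate unfixed discs with anti-GFP on ice before fixing. Standard fixation preserves cytonemes poorly, so seeing Hh on those calls for live imaging with a membrane marker.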